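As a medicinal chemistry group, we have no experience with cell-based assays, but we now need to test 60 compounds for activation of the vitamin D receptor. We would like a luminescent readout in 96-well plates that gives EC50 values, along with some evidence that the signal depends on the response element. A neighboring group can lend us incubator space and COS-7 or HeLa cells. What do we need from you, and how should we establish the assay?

I'd use a transient dual-luciferase assay in COS-7 cells, which transfect easily and respond well with added receptor. You need a firefly reporter with tandem DR3 vitamin D response elements, its matched mutant-element control, a human VDR expression plasmid, a weakly expressed Renilla control, transfection reagent and dual-luciferase reagents. Also get calcitriol, charcoal-stripped serum, white culture plates and access to a luminometer. Ask your neighbors for sterile technique training and mycoplasma-tested cells.

1. Seed about 10,000 cells per well in 100 µL of DMEM with 5 to 10% stripped serum, which reduces background from vitamin D metabolites.
2. The next day, transfect about 70 ng reporter, 20 ng VDR and 5 ng Renilla plasmid per well from one master mix.
3. After overnight incubation, add compounds in fresh medium, keeping DMSO constant at 0.1%. Read both luciferases 18 to 24 hours later.
4. Establish the assay with calcitriol alone, from 1 pM to 100 nM. Expect an EC50 around the low nanomolar range or below. Aim for at least fivefold induction and Z' above 0.5 on separate days. If induction is weak, titrate VDR and try adding an RXR alpha plasmid.
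5. Test compounds at eight to ten concentrations in triplicate, starting with threefold steps from 10 µM, or much lower for calcitriol analogs. Include vehicle and calcitriol on every plate.
6. Fit firefly/Renilla ratios to a four-parameter curve, reporting EC50 and maximum response relative to calcitriol from three independent runs.
7. Retest actives on the mutant reporter. Loss of induction shows element dependence, while omitting VDR tests receptor dependence.

Watch the raw counts, since falling Renilla flags toxicity and inflates ratios, and luciferase inhibitors can paradoxically raise signal. Keep calcitriol in light-protected frozen aliquots.

HeLa is a fine substitute if you prefer human cells. A stable reporter line is better for recurring batches, while a ready-to-use kit or contract lab may be cheaper for a one-off.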